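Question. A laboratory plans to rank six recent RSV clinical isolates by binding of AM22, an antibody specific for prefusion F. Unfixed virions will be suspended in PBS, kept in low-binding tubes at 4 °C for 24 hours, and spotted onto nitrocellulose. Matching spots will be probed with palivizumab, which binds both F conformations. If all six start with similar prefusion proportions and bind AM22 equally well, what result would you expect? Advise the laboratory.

Model answer. Unequal loading is the obvious concern, but the palivizumab spots allow for it.

More important is that material held at a customary temperature is taken to represent its original state. Active structures vary in what they can withstand, so such a hold can select for the hardiest while the sample seems unchanged. Mosquitoes, for example, readily take meals made with heat-treated plasma, yet some responses to natural blood are missing because heating has disabled the components responsible.

Here the treatment is refrigeration and the fragile component is prefusion F. Expect normal palivizumab signals, with weaker AM22 binding in any cold-sensitive isolates. Differences in storage tolerance could then be mistaken for differences in antibody recognition.

It is an unexplained property of RSV that many clinical isolates are less stable at 4 °C than at 20 °C. A sensitive one can lose over half its relative prefusion signal in a day without losing total F. The laboratory should hold the suspensions at 20 °C and spot them promptly, since some decline occurs there too. Before allowing refrigeration, it should test each isolate in triplicate at both temperatures at zero, 12 and 24 hours. With background-subtracted AM22 signal P and palivizumab signal T, it should accept only holds that keep P/(P + T) near baseline.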